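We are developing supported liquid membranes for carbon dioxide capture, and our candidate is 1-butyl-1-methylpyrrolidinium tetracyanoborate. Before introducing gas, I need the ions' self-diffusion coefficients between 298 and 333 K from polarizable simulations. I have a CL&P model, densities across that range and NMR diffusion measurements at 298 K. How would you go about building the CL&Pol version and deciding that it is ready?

Recalculate the tetracyanoborate charges by the atomic dipole moment corrected Hirshfeld (ADCH) method, and test them beside the standard CHELPG set. CHELPG can look adequate in CL&P and then produce anion aggregates when Drudes are added, with diffusion falling to roughly a quarter to a seventh of what it should be. You might wrongly reject a good membrane liquid as too slow.

That behaviour is documented only for two phosphonium salts at 298 K, so your cation and warmer conditions need checking. One possible explanation is that potential fitting leaves the interior atoms poorly determined, whereas ADCH divides up the electron density directly.

1. Optimize the isolated anion, save its wavefunction and run the ADCH analysis in Multiwfn. Copy the dipole-corrected charges, taking care not to use the plain Hirshfeld ones.
2. Assign one mean value to the carbons and another to the nitrogens, keeping q_B + 4q_C + 4q_N = −1. Apply no charge reduction.
3. Prepare one topology per charge scheme, and only then polarize them. Confirm that every core and its Drude add up to the intended atomic charge.
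4. Apply Lennard-Jones well-depth scaling solely between cations and anions, and inspect the resulting coefficients. Extending it to like ions can spoil an ADCH model, giving too little density and ten to twenty times too much diffusion.
5. At 298 K, judge both models against your density and NMR values. Plot their anion–anion radial distribution functions with the CL&P curve to expose any buildup at short range.
6. Investigate slow, aggregated behaviour by changing the anion charges alone. Investigate a fast, underdense liquid by auditing the scaling.

Take the model that passes up to 333 K, checking density and anion contacts along the way. One additional NMR measurement at the warm end would test whether its diffusion remains reliable there.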